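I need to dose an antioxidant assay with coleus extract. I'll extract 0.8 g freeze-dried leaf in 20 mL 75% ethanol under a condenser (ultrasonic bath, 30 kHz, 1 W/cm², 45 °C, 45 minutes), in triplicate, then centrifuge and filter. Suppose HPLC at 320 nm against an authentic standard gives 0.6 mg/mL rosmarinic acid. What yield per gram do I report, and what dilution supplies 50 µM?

Your 20 mL at 0.6 mg/mL contains 12 mg of rosmarinic acid, and with a molecular mass of 360.3 the concentration is about 1.67 mM. That is far below its solubility in aqueous ethanol, so the solvent won't saturate. The condenser limits evaporation, and liquid retained in the pellet has essentially the same concentration as the supernatant, so the full 20 mL is the right volume to use.

Sonication could oxidise a catechol like this one. However, radical production in a bath is roughly a micromolar per minute or less, giving tens of micromolar over 45 minutes against about 1,700 µM of your compound. Ethanol, at roughly 13 M, will intercept nearly all the hydroxyl radicals, and even if every secondary radical reached rosmarinic acid, the loss would be only a few percent. Heating at 45 °C for that long is mild, and the ethanol suppresses leaf oxidases. You also measure after extraction, so the HPLC figure already describes the intact compound that survived.

The dilution will carry about 2.25% ethanol into the assay. That is usually harmless in DPPH, ABTS or FRAP with a matched blank, although it would matter for cells or a hydroxyl-radical assay, where you should evaporate the solvent and redissolve first. Other leaf phenolics come along too, so the activity you measure belongs to the whole extract.

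Report 15 mg rosmarinic acid per gram of freeze-dried leaf, or 1.5% by weight, as the extraction yield, assuming 0.6 mg/mL refers to the undiluted filtrate. For 50 µM, which is 18 µg/mL, dilute about 33-fold by using 30 µL of extract per 1 mL of final assay volume, or 6 µL in a 200 µL well.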